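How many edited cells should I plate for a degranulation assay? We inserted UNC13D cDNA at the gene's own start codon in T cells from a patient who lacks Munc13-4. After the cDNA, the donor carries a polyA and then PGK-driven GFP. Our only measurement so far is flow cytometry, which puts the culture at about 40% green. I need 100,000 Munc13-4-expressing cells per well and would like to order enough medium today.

The usual calculation divides by the GFP fraction, giving 250,000 cells, but PGK makes GFP whether or not your cDNA is expressed. A downstream promoter may suppress the native one even across a polyA, leaving almost no protein. This is a locus-dependent risk with limited evidence, so stain for Munc13-4 against unedited and healthy cells. Then plate 100,000 divided by the background-corrected protein-positive fraction. If that fraction is near zero despite correct integration, extra cells will not help. Switch to stop-free cDNA-P2A-GFP with no internal promoter, which ties fluorescence to the cDNA's translation.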